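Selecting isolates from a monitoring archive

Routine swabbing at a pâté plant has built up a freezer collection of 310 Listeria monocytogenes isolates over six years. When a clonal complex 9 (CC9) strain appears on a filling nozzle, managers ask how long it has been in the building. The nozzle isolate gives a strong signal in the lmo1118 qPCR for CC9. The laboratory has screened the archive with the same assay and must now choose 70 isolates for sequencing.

Keep every negative in contention until another complex's assay clearly claims it. Close relatives of the nozzle isolate may lack lmo1118, so discarding negatives could hide the strain's earliest years. Work through the plant's other complexes, starting with the most frequent. Set cycle threshold cutoffs just beyond the early true positives, using local positive and negative controls with similar DNA amounts, because published limits can accept wrong-complex signals. Reserve sequencing for species-confirmed isolates that remain unclaimed, fill the other places with marker positives across the years, and establish matches from whole-genome distances.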